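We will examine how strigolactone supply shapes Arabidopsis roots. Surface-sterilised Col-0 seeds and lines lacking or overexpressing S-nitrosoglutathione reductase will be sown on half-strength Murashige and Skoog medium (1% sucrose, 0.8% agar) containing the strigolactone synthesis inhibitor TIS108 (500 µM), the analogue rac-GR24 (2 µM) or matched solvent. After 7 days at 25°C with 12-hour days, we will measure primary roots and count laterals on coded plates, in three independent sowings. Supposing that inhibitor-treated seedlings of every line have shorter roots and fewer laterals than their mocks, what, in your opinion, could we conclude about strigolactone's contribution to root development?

Your interpretation depends on what TIS108 inhibits at this dose. It is normally used at roughly 0.1 to 5 µM, so 500 µM is at least a hundredfold higher. Its intended target, the cytochrome P450 step in strigolactone synthesis, should already be largely inhibited in the usual range. The excess gives this triazole access to other P450s, plausibly including those making gibberellins, brassinosteroids and sterols. Even enzymes that bind it a hundred times more weakly could be substantially inhibited, continuously from germination.

The dose is also roughly 170 mg per litre of a hydrophobic compound, so some may precipitate. That would leave the seedlings exposed to a saturated solution of unknown concentration, which matched solvent does not control for.

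Compare the phenotypes, too. Strigolactone-deficient Arabidopsis typically has a modestly shorter primary root with unchanged or increased lateral density. Shorter roots with fewer laterals in every line fit general growth inhibition well, especially since a stunted root has less room for laterals. GR24 on separate plates cannot establish the inhibitor's specificity.

You could conclude that nominally 500 µM TIS108 impairs root growth, most likely through off-target toxicity, but could not infer strigolactone's contribution or its relationship to the reductase. Check whether 5 µM was intended, then run roughly 0.1 to 5 µM, including TIS108 plus GR24 to test rescue, and report laterals per unit length. Include a synthesis mutant such as max1 or max4, which a selective dose should mimic without stunting it further.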